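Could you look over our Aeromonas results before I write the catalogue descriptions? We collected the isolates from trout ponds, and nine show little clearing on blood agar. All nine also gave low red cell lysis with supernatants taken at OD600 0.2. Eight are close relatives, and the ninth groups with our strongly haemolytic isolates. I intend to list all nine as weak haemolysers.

Leave them unresolved until you have tested denser cultures, starting with the ninth and one of the eight. Early sampling can miss a strain whose activity appears late, even when the plate agrees. This happens in Brachyspira hyodysenteriae, although only retesting will show whether it affects your collection.

Run growth curves and select a distinctly later harvest to pair with 0.2. Collect supernatants from independent cultures at both points, with strong and weak controls matched at each. Go later still if activity keeps rising.

Use washed sheep red cells, a sterile broth blank and a detergent control. Express absorbance as percentage lysis with 100 × (sample − blank)/(detergent − blank), and dilute if you hit the ceiling. At each density, compare against the strong control, correcting for multiple testing and considering the spread of the controls.

Catalogue an isolate as weak only if a clear deficit persists at both. If the deficit disappears, write "strong in capacity, density dependent". Let the ninth isolate's measurements decide its description, whatever its relatives do.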